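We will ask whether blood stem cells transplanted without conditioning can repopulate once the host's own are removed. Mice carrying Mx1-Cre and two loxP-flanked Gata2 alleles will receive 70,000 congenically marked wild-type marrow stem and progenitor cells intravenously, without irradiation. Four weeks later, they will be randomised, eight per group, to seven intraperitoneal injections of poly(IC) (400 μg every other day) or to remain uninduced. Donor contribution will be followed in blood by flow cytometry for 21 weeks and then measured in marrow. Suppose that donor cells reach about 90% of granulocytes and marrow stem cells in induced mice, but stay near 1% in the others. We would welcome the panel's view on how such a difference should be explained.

Your design relies on host stem cells needing Gata2 and being responsive to Mx1-Cre induction, and adult blood stem cells meet both conditions well. The donors lack the floxed alleles and are spared.

The main alternative is poly(IC) itself, since it induces type I interferon, drives stem cells into cycle and is given to only one group. However, your donors have been resident for four weeks and are just as interferon-responsive as the host cells. Moving from 1% to 90% requires a roughly 900-fold change in the donor-to-host ratio. Two weeks of inflammation acting on both populations is very unlikely to provide that selectivity, and normal stem cells largely recover from such a course. Interferon may hasten the turnover, but should not decide which population wins. Cre toxicity is host-specific, but induced Mx1-Cre marrow ordinarily sustains blood production, so this is also far too small. Poly(IC)-treated Mx1-Cre recipients with wild-type Gata2 would measure both effects.

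The best explanation is that a few donor stem cells engrafted without conditioning and remained a small minority while host cells occupied the niches. Deleting Gata2 eliminated those competitors, allowing donors to expand and take over. Their dominance in both short-lived granulocytes and marrow stem cells at 21 weeks supports durable repopulation, which absolute stem cell counts would confirm.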